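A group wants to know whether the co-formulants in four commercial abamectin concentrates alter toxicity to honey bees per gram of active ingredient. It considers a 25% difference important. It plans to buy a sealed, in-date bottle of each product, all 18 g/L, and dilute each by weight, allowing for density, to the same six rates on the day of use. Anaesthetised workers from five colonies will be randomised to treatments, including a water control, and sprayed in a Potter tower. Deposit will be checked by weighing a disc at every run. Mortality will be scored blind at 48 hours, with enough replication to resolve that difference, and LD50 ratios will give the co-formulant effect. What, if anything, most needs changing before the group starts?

The comparison is per gram of abamectin, and a 25% difference matters, so any unnoticed dose error approaching that size could create or conceal the result.

Anaesthesia can stress bees as well as immobilise them, but randomisation spreads that across products and the water control shows whether handling kills. Colony differences are similarly balanced. Abamectin degrades in light, though dilution on the day leaves little opportunity. Solvents and surfactants change atomisation, which the weighed disc should largely capture, and evaporation from the disc should be similar for sprays that are mostly water. They also change wetting and penetration of the cuticle, but that is part of the effect being sought.

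That leaves the bottles, which supply the formulations and also, through their labels, the denominator of every LD50. The stated 18 g/L is a nominal content. Manufacturing tolerances for such dilute concentrates are commonly around 15% either way, and a seal and an expiry date do not make the figure exact. Bottles holding 16 and 20 g/L would differ in apparent potency by 25% even if their co-formulants did nothing. The same discrepancy could cancel a real effect.

I cannot see a later step that would catch this. Correcting for density gives the right amount of product, and weighing the disc gives the amount of spray, but neither measures abamectin. More bees would only narrow the interval around a biased ratio, since every dilution of a product comes from the same bottle. I do not know that these bottles differ, only that ordinary variation is large enough to matter.

Before spraying, I would have each of the four bottles assayed for abamectin by HPLC against a certified standard, with spiked samples to confirm recovery from each formulation, and calculate doses and LD50s from the measured contents. The rest can stay as designed. I am confident that this is the most valuable change, because without it a ratio near 1.25 could not be assigned to the co-formulants.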